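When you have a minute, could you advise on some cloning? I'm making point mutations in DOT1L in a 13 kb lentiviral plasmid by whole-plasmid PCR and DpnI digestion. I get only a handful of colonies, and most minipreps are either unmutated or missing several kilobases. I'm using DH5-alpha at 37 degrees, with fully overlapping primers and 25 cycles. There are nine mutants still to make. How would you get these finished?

I'd stop amplifying the whole plasmid and assemble short mutant fragments into restriction-cut backbone. Fully overlapping primers amplify poorly, so surviving template dominates your colonies, while long PCR and recombination between the LTRs both favor deletions.

Find unique sites flanking each cluster of mutations, ideally 1 to 3 kb apart. Digest 3 to 5 µg of verified parent plasmid and gel-purify the backbone. For each mutant, amplify two fragments that meet at the mutation, with 20 to 30 bp overlaps to each other and the backbone. Your existing mutagenic primers should work, each paired with a new outer primer. Use Q5 or similar, about 1 ng of template, 25 cycles and 30 seconds per kb, adding GC enhancer because DOT1L is GC-rich. Treat with DpnI for an hour and purify.

Combine 50 to 100 ng of backbone with a twofold molar excess of each fragment in a HiFi or Gibson reaction for an hour at 50°C. Transform 2 µl into commercial NEB Stable or Stbl3 cells, and do the recovery, plates and cultures at 30°C, allowing about 24 hours for colonies. Include a backbone-only control. If it gives similar colony numbers, redigest before screening anything.

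Pick three or four colonies each, including small ones, since deleted plasmids often grow faster. Screen by digest alongside the parent, then get whole-plasmid sequencing on one good clone. Repeat the digest after scaling up, as deletions can arise then too.

If there are no convenient sites, cut out the whole ORF and rebuild it the same way. If assembly is troublesome, mutate DOT1L in a small plasmid using back-to-back primers and kinase, ligase and DpnI treatment, then subclone it. For clustered mutations or the last stubborn few, synthetic fragments are often cheaper than your time.

I'd run all nine in parallel, sharing backbone preparations wherever possible, and expect verified clones in about two weeks.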